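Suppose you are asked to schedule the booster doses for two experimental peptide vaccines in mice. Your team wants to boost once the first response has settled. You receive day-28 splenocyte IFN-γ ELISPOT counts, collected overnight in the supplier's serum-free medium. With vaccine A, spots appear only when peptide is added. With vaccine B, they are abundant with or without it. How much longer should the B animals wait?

Postponing the boost would assume that those cells were active inside the mouse, when the culture medium may have switched them on. Serum-free products can contain proteins, and B could prime cells that react to one even though A does not.

So before touching the calendar, divide splenocytes from both groups between the supplier's medium and protein-free base RPMI, which is adequate for 24 hours. Test each with matching, irrelevant and no peptide. If only RPMI silences the background, and peptide recall survives, adopt it throughout. Those spots then give you no reason to delay.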